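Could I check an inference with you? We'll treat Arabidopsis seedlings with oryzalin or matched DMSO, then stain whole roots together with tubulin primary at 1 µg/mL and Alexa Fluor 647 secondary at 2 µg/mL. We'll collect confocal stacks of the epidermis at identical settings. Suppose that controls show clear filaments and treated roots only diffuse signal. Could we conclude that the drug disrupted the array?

Solvent damage would be the first objection, but your matched DMSO control answers it.

Diffuse signal from generously labeled tissue can also be an imaging artifact. That arises when a method must locate molecules individually, and surplus dye buries their flashes in background or makes them overlap. In whole-root dSTORM, 1-10 µg/mL secondary can erase filaments this way. Labs' results differ, so people doing that should check by titrating down towards 0.04-0.1 µg/mL, stopping before filaments break up.

You, however, are collecting confocal stacks. Nothing is fitted molecule by molecule, so simultaneous emission simply adds useful signal, and the pinhole rejects most out-of-focus light.

So yes, that outcome, repeated across independent roots, would support disruption by the drug. Keep the secondary at 2 µg/mL, compare the same root zone in both groups, and go ahead as planned.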